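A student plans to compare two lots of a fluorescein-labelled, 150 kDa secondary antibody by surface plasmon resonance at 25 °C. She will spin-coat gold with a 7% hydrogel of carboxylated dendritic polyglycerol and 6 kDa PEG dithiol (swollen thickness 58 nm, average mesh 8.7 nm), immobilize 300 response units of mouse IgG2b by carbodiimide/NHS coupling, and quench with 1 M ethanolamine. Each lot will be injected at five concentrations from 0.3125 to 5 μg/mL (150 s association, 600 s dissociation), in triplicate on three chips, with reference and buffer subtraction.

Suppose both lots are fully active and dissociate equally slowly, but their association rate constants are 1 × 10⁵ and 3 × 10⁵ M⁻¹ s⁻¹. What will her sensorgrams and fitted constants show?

Let's start with what SPR senses: refractive index near the gold. Fluorescein barely absorbs at the usual red or near-infrared wavelengths, so we are following protein mass. Bulk shifts and binding to the gel should largely subtract out, leaving a nearly flat trace if there were no specific binding.

Could slow diffusion through the gel make both lots look alike? An antibody is roughly 11 nm across, so an 8.7 nm mesh would hinder it. But the IgG2b is equally large and is coupled after the gel forms. It should sit mainly on the outer face and in accessible openings, where the secondary can readily reach it. Delivery from solution could slightly slow the faster lot, but with only 300 response units of ligand and brisk flow, that should be minor beside a threefold difference.

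Now we convert the concentrations to about 2.1 to 33 nM. With slow dissociation, occupancy is approximately 1 − exp(−kₐCt). After 150 s, that gives 39% versus 78% at the highest concentration, and 3% versus 9% at the lowest.

We should therefore see the faster lot rise about three times as steeply initially, curve more, and finish about twice as high at the top concentration, with similarly flat dissociation for both. Global fits should return approximately 1 × 10⁵ and 3 × 10⁵ M⁻¹ s⁻¹.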